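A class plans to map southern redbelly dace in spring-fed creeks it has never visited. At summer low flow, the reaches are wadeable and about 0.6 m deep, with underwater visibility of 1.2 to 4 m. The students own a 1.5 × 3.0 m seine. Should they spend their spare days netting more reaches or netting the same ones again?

**Isn't netting again the natural choice?**
It helps, but change methods first. In such creeks, snorkeling typically detects open-water minnows two to three times as often as a small seine.

**Does the net win in cloudier reaches?**
Cloudiness alone doesn't make it better, because both methods detect fish less often there. Snorkeling may keep its lead down to about 1 m visibility, though evidence there is thin.

**What should the class do?**
Snorkel upstream wherever horizontal Secchi visibility exceeds 1 m. Since the creeks are unfamiliar, also seine some reaches, especially the cloudiest.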